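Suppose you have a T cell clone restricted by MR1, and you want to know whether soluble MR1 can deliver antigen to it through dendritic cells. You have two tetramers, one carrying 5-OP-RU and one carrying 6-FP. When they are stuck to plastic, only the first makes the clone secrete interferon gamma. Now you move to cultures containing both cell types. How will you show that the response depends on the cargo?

Give the 6-FP tetramer a full dose curve of its own, with the dendritic cells in the wells. Match it to the 5-OP-RU series, from well below 0.1 picomolar to the most you would ever use. Be ready for a line that runs flat and then lifts at the end.

Why didn't the plastic warn you? It tested only direct recognition. Dendritic cells take up the protein and can move its cargo onto their own MR1. Assume the control stays flat, and you will overstate specificity at high doses. We don't know what causes the lift, and the evidence rests on one clone, so measure it yourself.

Next, compare every control dose with wells holding both cell types and no tetramer. Those wells are your background. Pick a dose where 6-FP stays there and 5-OP-RU responds clearly without saturating. The half-maximal dose, or EC50, should be roughly 0.2 to 1 picomolar, hundreds of times lower than with cell lines.

Then fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope, and compare EC50s by an extra sum-of-squares F-test. For a control with no plateau, just report where it leaves background.

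If it does rise, retest it on plastic, leave out the dendritic cells, and compare anti-MR1 with an isotype antibody. Block across the whole range, because the roughly thirtyfold shift in the agonist curve can be invisible at saturation.

When comparing delivery formats, count ligands, multiplying tetramer concentration by four and assuming full occupancy. Expect monomer to be about four times as potent as tetramer and twenty times as potent as free ligand.

Finally, confirm transfer. The 5-OP-RU response should vanish with MR1-knockout presenting cells, return with wild-type MR1, and stay absent with a mutant that cannot present it. That won't explain a 6-FP response, which needs separate controls before anyone calls 6-FP an agonist.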